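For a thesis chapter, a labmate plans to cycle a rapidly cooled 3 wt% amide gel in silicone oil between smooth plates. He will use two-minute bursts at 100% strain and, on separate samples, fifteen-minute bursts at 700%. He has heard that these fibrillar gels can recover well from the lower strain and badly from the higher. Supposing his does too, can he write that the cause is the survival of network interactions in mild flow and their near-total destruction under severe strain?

He can offer that only as one possible interpretation. The behaviour itself is real: such gels can flow at 100% and heal almost entirely, yet recover around a tenth of their measured G′ after long shearing at 700%. But a sample that slides on smooth plates, splits at its rim or leaves the gap could also read low, and his unequal bursts might stretch the difference.

He should give both strains the same shearing time, rest and linear probe strain, using fresh duplicates. Every recovery should be 100 × recovered G′ / initial G′. He should watch the rim and repeat the severe run with roughened plates or a new gap. A similar loss with an intact rim would justify attributing it to the material, though it would not reveal which interactions had changed.

The chapter should state both recoveries with their conditions and, if the contrast holds, conclude that the mild test overstates recovery after severe shear. The network explanation belongs in the discussion, introduced with "may".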